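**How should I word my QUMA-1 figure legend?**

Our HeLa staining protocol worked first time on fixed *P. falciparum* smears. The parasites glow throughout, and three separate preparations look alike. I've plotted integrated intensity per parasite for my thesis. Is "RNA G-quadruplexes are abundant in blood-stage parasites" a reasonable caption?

**Best answer**

Not yet. The RNA selectivity you get in HeLa apparently doesn't transfer. Much parasite fluorescence is nuclear and disappears with DNase, while RNase removes only some, so your plot probably overcounts RNA.

The evidence is slim, so test your own smears. Give permeabilised, same-stage samples buffer, DNase (roughly 0.12 U/µl), or RNases A and T1 for an hour at 37°C. Follow with 1 µM QUMA-1, plus DAPI to check DNA loss. Whatever withstands DNase but yields to RNase is candidate RNA quadruplex signal. Until then, write "QUMA-1 fluorescence, probably including substantial DNA signal."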